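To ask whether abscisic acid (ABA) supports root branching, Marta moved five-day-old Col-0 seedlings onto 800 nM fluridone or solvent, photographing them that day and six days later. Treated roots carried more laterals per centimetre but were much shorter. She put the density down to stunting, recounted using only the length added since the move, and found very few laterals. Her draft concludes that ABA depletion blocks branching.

Restricting counts to new growth is the customary guard against a length artefact, but here it discards half the response. Fluridone also raises the actual number of laterals on pre-existing root, apparently because auxin rises temporarily. Some of the density Marta dismissed is probably real induction.

She should locate each original tip from her first photographs, then count above and below it separately, comparing counts and lengths with the equivalent control regions. An excess above that point cannot come from a smaller denominator.

Her repeat needs marked tips, daily images and a main count at three to four days. By six days, early auxin excess and later carotenoid shortage have both shaped the root.

The ABA claim also needs its own evidence, from ABA add-back and fluridone-treated ABA mutants. Such mutants tend to respond like wild type, which points away from her explanation. Measuring auxin in isolated roots at 8 to 24 hours would test the likelier cause of any extra branches.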